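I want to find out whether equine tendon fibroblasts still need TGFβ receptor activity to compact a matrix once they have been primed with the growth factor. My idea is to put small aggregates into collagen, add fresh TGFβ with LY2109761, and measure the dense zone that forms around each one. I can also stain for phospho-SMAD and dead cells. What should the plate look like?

My instinct is to use plenty of inhibitor and let the two stains vouch for it. That fails in clusters of TGFβ-preactivated human dermal fibroblasts in collagen. There, LY2109761 suppresses remodeling at 2 µM, stops doing so above roughly 10 µM, and at 20 µM drives remodeling through MEK–ERK with no TGFβ added. SMAD is silent and the cells are viable at both 2 and 20 µM. I don't know whether horse tendon cells do the same, so my plate has to tell me.

First, I need a dose series scored on compaction itself, since that is what the stains cannot vouch for. Threefold steps give me 20, 6.7, 2.2 and 0.74 µM. I'll add the drug, wait 90 minutes, add TGFβ, and measure the dense zones at 72 hours.

Second, I need the drug without TGFβ. If aggregates run short, the top dose is the one to keep. I'll include vehicle with and without TGFβ and hold DMSO equal everywhere, at 0.2% or less. A 10 mM stock just allows that at 20 µM.

Third, I'll look at each concentration separately, because pooling the treated wells could bury a reversal. If compaction falls at a low dose and returns at a higher one, that is a rebound. If drug alone gives more compaction than vehicle alone, the drug is stimulating it.

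Fourth, I'll pick a concentration that reduces compaction without toxicity or stimulation, and compare it with the vehicle wells to see how complete the block is. I won't simply borrow 2 µM from skin cells or treat 10 µM as a safe limit. If no concentration works, I'll check that SMAD is really blocked and extend the range.

The first batch of aggregates goes to this titration, and I'll judge receptor dependence at the dose it selects.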